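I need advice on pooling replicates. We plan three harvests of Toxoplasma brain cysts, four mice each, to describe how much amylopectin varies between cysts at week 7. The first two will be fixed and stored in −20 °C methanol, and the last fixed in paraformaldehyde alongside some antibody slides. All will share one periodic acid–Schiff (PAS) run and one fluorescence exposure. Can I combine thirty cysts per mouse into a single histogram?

Pooling assumes that a given brightness means the same thing on every slide, yet your replicates have different processing histories. Where processing affects signal, merging the batches turns a technical offset into apparent diversity. Counting more objects only makes the false pattern more convincing.

Your first two harvests will read low relative to the third, because fixing and storing cysts in methanol dampens their PAS fluorescence, despite alcohol's usefulness for retaining glycogen. Why it does so is an open question. Relative trends persist within that method, but your combined histogram would be distorted, and might even suggest separate amylopectin-poor and amylopectin-rich populations. No conversion factor exists, and rescaling each harvest would erase real differences too.

Make the replicates equivalent at the bench, using the brighter preparation. At every harvest, give the deposited cysts 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then store them in PBS at 4 °C. If the harvests are far apart, compare short and long storage on one divided preparation, since the safe duration is unknown. Keep track of which mouse each cyst came from, and pool only slides that share this fixation and storage.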